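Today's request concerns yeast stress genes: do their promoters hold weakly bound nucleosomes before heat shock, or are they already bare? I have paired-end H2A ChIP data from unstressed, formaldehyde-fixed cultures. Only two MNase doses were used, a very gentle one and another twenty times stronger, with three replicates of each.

Two doses will do, since they're over tenfold apart and one is very light. But what would a weakly bound nucleosome leave in the tube? It would be nicked through even by the gentle treatment, leaving pieces too small for a mononucleosome window and too scarce to show in total coverage. Either standard plot could make me wrongly answer "bare."

So my main track will be gentle-digest fragments below 140 bp, per million such fragments. With about 12 Mb of genome, I want comfortably more than 92,000 of them after pooling replicates.

I'll keep peaks of five or more fragments that either avoid ordinary nucleosomes or stand at least fourfold above the 140–200 bp track, itself scaled to its own total. Their instability score is log2[(strong short CPM + p) / (gentle short CPM + p)] / log2(20), where p is the median of sample medians. After GC correction, strongly negative peaks within 200 bp upstream of a start site are my evidence of fragile particles. Promoters without one remain unproven.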